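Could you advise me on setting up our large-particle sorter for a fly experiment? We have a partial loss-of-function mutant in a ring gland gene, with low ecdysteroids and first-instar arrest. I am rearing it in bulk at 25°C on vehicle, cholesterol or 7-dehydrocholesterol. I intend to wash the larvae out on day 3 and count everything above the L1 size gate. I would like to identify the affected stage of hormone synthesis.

Move collection to day 5 and count L3 separately, checking your gates against mouth hooks. With residual function, either sterol could nudge most larvae into L2 even if the entire pathway is sluggish, and your present gate would call that success. Add ecdysone bottles and, ideally, 5β-ketodiol and 5β-ketotriol. Once ecdysone reliably produces L3, divide each precursor's increase in L3 fraction over vehicle by ecdysone's increase. Keep spare bottles to establish the final stage. Suspect supply if cholesterol normalizes development, a particular conversion if rescue switches on between neighboring compounds, and a general deficit if it grows compound by compound.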